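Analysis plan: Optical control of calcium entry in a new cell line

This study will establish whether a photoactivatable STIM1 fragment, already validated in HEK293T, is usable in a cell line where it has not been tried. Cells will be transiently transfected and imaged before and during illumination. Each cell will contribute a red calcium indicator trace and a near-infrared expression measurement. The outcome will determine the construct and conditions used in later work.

The primary analysis will relate response to expression for two constructs: the actuator alone, and the actuator with species-matched Orai on a single transcript. A pooled mean or a bright-cell threshold could wrongly reject the tool, because responses that depend on endogenous Orai can diminish at high actuator levels.

All reporter-positive cells will be eligible, including marginal expressers and nonresponders. Response will be defined as (F − F0)/F0, with F0 taken before stimulation. F will be read at a fixed time, provisionally 100 seconds for a human actuator. For each construct, we will plot response against reporter intensity, inspect the shape, and run a two-sided correlation test, checking consistency across transfections. Resting signal will be plotted likewise to detect inflated baselines.

A negative slope with the actuator alone will lead us to co-express the channel or reduce expression. Co-expression will count as successful if bright cells regain their responses. A flat relationship is expected and is sufficient.

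Evidence for the decline is limited to one β-cell line, so its presence and steepness will be estimated here.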